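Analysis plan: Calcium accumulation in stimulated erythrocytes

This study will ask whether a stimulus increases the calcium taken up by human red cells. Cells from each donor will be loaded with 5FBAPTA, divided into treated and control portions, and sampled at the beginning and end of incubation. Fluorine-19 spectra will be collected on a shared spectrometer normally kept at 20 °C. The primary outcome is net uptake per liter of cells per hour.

A quick two-peak result at 20 °C would understate uptake, overlooking about a third of chelated calcium in an apparently protein-bound complex. We will therefore wash cells in calcium-free saline, lyse them and record relaxed spectra at 37 °C. The broad peak near 7.3 ppm (P) will count as calcium-bound alongside the 5.8 ppm peak (B). With free chelator F, the bound fraction is (B + P)/(F + B + P). Multiplying by total chelator gives chelated calcium, whose hourly change is our outcome. Because the hidden share is poorly established, we will fit P in every sample.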